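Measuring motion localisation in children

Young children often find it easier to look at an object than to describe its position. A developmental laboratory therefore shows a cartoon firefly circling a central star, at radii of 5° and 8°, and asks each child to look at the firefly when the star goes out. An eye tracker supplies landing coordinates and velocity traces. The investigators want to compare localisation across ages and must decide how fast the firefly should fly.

Choose the speed by how accurately the eyes can reach the target. Adults can follow about 2 revolutions per second with attention, yet their saccades land inside the orbit at far lower rates. This appears to involve saccade programming, so an age difference in undershoot need not be a difference in perceived position.

1. Express each condition as linear speed, v = 2πRf, with R in degrees and f in rev/s. Gain, defined as saccade amplitude divided by R, is approximately 0.39 + 0.56 exp(−0.010v).

2. Select the lowest tolerable gain g. The decline is smooth, so this requires judgement. The ceiling is v_max = −100 ln[(g − 0.39)/0.56], or about 20°/s for 0.85.

3. Calculate f_max = v_max/(2πR). Here that gives 0.64 rev/s at 5° and 0.40 at 8°. Use the lower value if both orbits must share a rate.

4. Pilot each age group with a motionless firefly and speeds spanning the ceilings. Extinguish it at saccade onset to limit adaptation, and retain short saccades, which an acceptance window would hide. Refit the curve with random effects for children, test whether radius matters beyond linear speed, and revise the ceilings. This step is essential because the constants rest on limited evidence, the linear-speed rule is tentative, and children may differ.

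5. Inspect every child's gain and peak velocity. Fit peak velocity = a√amplitude to the stationary trials, and look for moving-target saccades that are slow for their size.

6. Treat direction separately from amplitude. As a starting guide, saccades on a 12° orbit at up to 0.5 rev/s point to where the target was about 80 ms before onset. Lag varies widely between individuals at higher rates. The standard deviation of direction is roughly √[6.5² + (360f × 0.087)²] degrees.

Making the firefly hop will not cure undershoot. A stationary goal on the orbit largely restores gain, but the landing then reports that goal. If faster motion is essential, consider a perceptual judgement made while fixating.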